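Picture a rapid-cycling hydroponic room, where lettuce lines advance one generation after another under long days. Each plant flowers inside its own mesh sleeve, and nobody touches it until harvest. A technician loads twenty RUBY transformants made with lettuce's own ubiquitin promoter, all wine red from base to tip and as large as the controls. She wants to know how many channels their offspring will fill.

In lettuce like this, depth of color tells you more about seed yield than size does. A control may give a thousand seeds. An equally large, wholly red plant, yellow pollen and all, may give fifty, a handful or none. Her twenty sleeves together might hold no more than one control's harvest.

Why? Such plants can be mothers when given normal pollen, but they fail as fathers, so we suspect male sterility. Inside a sleeve, their own pollen is all they get. We don't know the mechanism, and few cultivars have been examined, so she should verify seed set in hers.

What should she change? She should give a channel to wild types sown on staggered dates. When the first red plant blooms, she opens its sleeve, wipes wild-type pollen across the stigmas and tags the head. She continues as flowers open, harvesting each about two weeks on. She expects tens of offspring per line and assigns channels after counting plump seeds.

And if the room must run without hand crossing? Then she needs weaker expression, from the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. Those pink plants can generally self.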